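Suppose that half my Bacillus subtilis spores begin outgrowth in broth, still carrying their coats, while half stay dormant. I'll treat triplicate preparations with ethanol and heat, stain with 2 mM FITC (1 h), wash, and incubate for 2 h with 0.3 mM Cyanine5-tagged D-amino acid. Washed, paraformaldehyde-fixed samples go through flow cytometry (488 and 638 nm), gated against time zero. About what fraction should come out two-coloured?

I start with what each dye reports. FITC attaches covalently to coat proteins, so it should mark dormant spores and, since the coats are still attached, outgrowing ones too. The Cyanine5 D-amino acid enters peptidoglycan that is being built or remodelled, which should happen only in the outgrowing half.

Could the spores' own fluorescence pass for labelling? Their coats do autofluoresce, but mostly under ultraviolet to blue excitation, with little at 638 nm. To create false double positives, dormant spores would have to gain enough far-red signal during incubation to cross a gate set on those same spores at time zero. I see no reason for such a rise. Green autofluorescence should be small beside staining with 2 mM FITC, and it could not supply the second colour anyway.

I also wonder about Cyanine5 sticking to dormant coats over two hours. That could shift the negative peak a little, but after washing it is unlikely to rival covalent incorporation into growing walls.

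So I expect about 50% of the FITC-positive spores to be two-coloured, perhaps slightly fewer if some have only just begun making wall. The rest should be positive for FITC alone.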